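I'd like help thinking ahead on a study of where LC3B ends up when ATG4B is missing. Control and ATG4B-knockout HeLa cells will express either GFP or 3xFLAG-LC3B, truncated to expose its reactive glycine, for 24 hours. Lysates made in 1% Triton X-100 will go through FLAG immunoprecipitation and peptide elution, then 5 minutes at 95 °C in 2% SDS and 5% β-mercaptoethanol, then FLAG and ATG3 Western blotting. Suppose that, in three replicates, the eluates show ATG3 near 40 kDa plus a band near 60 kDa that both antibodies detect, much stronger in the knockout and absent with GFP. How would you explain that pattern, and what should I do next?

A band seen by both antibodies means that FLAG and ATG3 epitopes migrate together after denaturation, and 60 kDa fits ATG3 plus one tagged LC3B of roughly 20 kDa. The normal thioester between LC3B and ATG3 Cys264 would have that same size, so it deserves consideration. However, five minutes at 95 °C in 5% β-mercaptoethanol, about 0.7 M thiol, should cleave it efficiently. If only thioesters and noncovalent complexes were present, you would expect free LC3B and 40 kDa ATG3, with little or nothing at 60 kDa.

Antibody heavy chain runs nearby and could appear on both blots, but peptide elution releases little of it, and it would also appear with GFP. A more realistic concern is that ATG4B remains active in control Triton lysates and can remove LC3B during the immunoprecipitation. That could substantially enlarge the difference between lines, although it wouldn't explain away the stable conjugate.

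The likeliest explanation is that LC3B is covalently attached to ATG3, probably through an isopeptide bond to a lysine, and accumulates when ATG4B isn't there to remove it. The 40 kDa band is ATG3 that was bound noncovalently or released from the thioester.

Next, repeat with 20 mM N-ethylmaleimide in the lysis buffer, alongside direct lysis in hot SDS, to establish how large the difference is in cells. Include LC3B G120A, which should abolish the band. Then treat NEM-free knockout eluate with recombinant ATG4B or its inactive C74S mutant, expecting only the active enzyme to convert the 60 kDa species into free ATG3 and LC3B. Finally, map the site by mass spectrometry or ATG3 lysine-to-arginine substitutions. A Cys264 mutant alone won't identify the linkage, because transfer to lysine probably also requires that cysteine.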